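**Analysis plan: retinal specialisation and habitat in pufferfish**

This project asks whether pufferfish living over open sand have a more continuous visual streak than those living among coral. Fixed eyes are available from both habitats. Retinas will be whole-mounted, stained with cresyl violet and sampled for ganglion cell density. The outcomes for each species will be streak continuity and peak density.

The usual approach accepts maps with low sampling error and plausible peripheral counts, but both can survive central staining failure. Adherent vitreous can interrupt a streak and lower its apparent peak two- to threefold, mimicking a habitat difference.

We will therefore recheck each meridian for vitreous and compare its staining with the periphery before counting. Pale zones will be recorded as missing, and any overlapping the expected streak will require a replacement retina. Because the risk in pufferfish is uncertain, we will accept discontinuities that repeat in clean, uniformly stained specimens.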